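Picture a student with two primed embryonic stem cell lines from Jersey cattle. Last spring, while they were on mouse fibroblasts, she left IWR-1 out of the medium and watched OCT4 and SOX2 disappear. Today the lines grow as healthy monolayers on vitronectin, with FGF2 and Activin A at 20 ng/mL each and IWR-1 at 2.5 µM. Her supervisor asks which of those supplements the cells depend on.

Most of you would tick off IWR-1 as settled and start on the growth factors. But what else was in the dish last spring? Fibroblasts, and they probably supplied the WNT that the inhibitor was blocking. Change the surroundings and you have to ask again.

So have her split each line four ways. One gets IWR-1, one gets 3 µM CHIR99021 to activate WNT, one gets both, and one gets neither. She keeps the growth factors constant, repeats withdrawal on feeders as a positive control, and compares growth and staining after four to five passages.

On vitronectin, she should expect OCT4 and SOX2 to survive everywhere except with CHIR99021 alone. Why bother with the activator? Because loss with it, and rescue by IWR-1, show that the cells still respond to WNT and that the inhibitor works. Their ordinary culture simply provides too little signal to disturb them.

Not every lab sees this, so test your own cells, and keep the inhibitor if markers fade without it. Before abandoning it for good, also verify long-term stability, karyotype and differentiation capacity.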